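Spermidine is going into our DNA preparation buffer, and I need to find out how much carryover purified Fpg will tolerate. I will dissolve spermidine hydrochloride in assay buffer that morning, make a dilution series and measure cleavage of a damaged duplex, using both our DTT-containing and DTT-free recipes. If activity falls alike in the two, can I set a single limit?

Fpg has a zinc finger, so is DTT's lack of effect misleading? It would be with 2-thioxanthine, whose DMSO stocks form a disulfide that oxidises the finger and ejects zinc, with equimolar thiol only modestly slowing the loss. But I am adding a polyamine salt, freshly dissolved in buffer. It has no sulfur from which to make a disulfide and is not an oxidant. Matching curves can therefore be read at face value. I will run the series and set one limit, at the highest concentration that leaves 90% activity in both recipes.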